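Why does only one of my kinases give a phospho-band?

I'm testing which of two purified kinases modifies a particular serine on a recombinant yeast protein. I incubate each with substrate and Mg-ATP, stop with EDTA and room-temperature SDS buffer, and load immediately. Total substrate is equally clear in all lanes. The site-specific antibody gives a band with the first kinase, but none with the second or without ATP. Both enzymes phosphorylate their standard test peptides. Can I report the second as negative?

You can report no detectable phosphorylation at that serine under your assay conditions.

A strong total band beside an empty phospho-lane can mislead when the sample comes from cells heated in SDS. In that case, you would compare it with an unheated glass-bead extract before drawing conclusions. Your purified reactions involve neither cell extraction nor heating, so that concern does not apply. The first kinase also shows that the product is detectable after your handling.

Proceed with the ordinary checks on a negative kinase assay. Try a longer incubation and more of the second enzyme, keeping the no-ATP control. Run serial dilutions of the positive reaction on the same blot to find how small a fraction of its signal you could see. Then report that relative detection limit together with the enzyme, substrate, and ATP concentrations and the reaction time.

Keep the claim specific to this residue in vitro. The second kinase could still modify other sites, or need a partner or priming phosphorylation that your mixture lacks.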